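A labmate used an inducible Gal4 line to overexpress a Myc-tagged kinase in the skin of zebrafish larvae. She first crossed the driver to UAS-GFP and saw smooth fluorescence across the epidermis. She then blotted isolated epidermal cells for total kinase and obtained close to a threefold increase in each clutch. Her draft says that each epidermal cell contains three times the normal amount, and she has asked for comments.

The blots support a threefold tissue average, but the words "each epidermal cell" need a Myc stain. A driver can be active everywhere while a particular protein builds up in few cells. Reproducibility across clutches does not help, because every lysate erases those differences.

She should stain induced and uninduced siblings at the age, dose and duration used for blotting. She should then locate every cell with Hoechst and measure unsaturated, background-corrected Myc signal. A histogram that moves as one would justify roughly her present claim.

If only some cells exceed a cutoff drawn from the controls, she should record that proportion, f, per larva. Their mean ratio is 1 + (3 − 1)/f, provided cells have similar sizes and baselines and the rest are unchanged. An f of 0.1 would mean 21-fold in responders and no increase in most of the skin. Bootstrapping clutches and moving the cutoff will show the uncertainty.

This behavior is too sparsely documented to predict for her kinase. Until she has images, the draft should say "on average."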